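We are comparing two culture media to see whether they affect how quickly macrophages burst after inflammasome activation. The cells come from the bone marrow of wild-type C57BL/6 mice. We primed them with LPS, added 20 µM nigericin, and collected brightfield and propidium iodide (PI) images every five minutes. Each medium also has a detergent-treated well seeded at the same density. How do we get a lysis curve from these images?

Start with what produces the signal. Nigericin activates NLRP3, caspase-1 cleaves gasdermin D (GSDMD), and the resulting pores admit PI as the cell swells. Each newly stained nucleus therefore marks one permeabilized cell.

Swelling becomes misleading when GSDMD is missing. Such cells activate apoptotic caspases, yet nigericin can make them look necrotic, probably osmotically. Shape scoring then calls for 5 mM ATP, with caspase-3/7 reporter onset timed against PI entry, since pyroptotic cells also become reporter-positive. Findings on that distortion vary between laboratories, so compare both triggers if you ever add knockouts.

These macrophages are wild-type, so swelling with PI entry is the expected pyroptosis, and nigericin is appropriate.

The usual calculation follows. Detergent makes every nucleus stain, so that well estimates the total cell number. For equal imaged areas:

Percent lysed at time t = 100 × PI-positive count at t ÷ matched detergent count.

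Plot this for each medium, confirm that the stained cells swelled, and compare the plateaus and the times taken to reach half of each plateau.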